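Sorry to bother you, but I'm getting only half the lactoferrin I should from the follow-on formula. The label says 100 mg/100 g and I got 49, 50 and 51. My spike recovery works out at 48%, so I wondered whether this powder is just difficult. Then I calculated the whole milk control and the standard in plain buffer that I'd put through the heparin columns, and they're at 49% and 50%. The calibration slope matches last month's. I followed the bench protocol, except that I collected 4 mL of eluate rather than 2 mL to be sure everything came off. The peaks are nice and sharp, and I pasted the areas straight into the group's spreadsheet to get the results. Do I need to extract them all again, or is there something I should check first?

You shouldn't need to extract again. The spreadsheet almost certainly still assumes 2 mL of eluate. Collecting 4 mL halved the concentration, so every result would come out at half its true value. That explains why the standard in plain buffer is as low as the formula, which a difficult powder could not do.

Find the elution volume in the spreadsheet, bearing in mind that it may be buried in a formula or a combined dilution factor, and change it to 4 mL in your own copy. Your samples then become 98, 100 and 102 mg/100 g, with 96% spike recovery, 98% for the milk control and 100% for the buffer standard. Those are very good results.

In the unlikely event that the sheet already uses 4 mL, work the buffer standard through by hand, multiplying the measured concentration by 4 mL and comparing that with the mass loaded. This will show whether you have another calculation error or a real loss.

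Note the changed volume in your record, and suggest making it a visible input cell so nobody else is caught out. Next time you can stay with 2 mL, which gives taller peaks. If you want reassurance that everything has come off, collect a second 2 mL in a separate tube and inject that too.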